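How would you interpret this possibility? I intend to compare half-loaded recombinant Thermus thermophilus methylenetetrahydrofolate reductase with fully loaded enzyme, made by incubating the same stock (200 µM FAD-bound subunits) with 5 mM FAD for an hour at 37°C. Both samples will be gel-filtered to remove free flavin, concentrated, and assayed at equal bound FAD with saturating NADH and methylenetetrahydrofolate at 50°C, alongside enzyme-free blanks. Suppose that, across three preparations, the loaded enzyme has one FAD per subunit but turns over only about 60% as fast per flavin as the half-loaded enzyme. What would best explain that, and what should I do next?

It helps to convert your rates to activity per dimer. One flavin working at a relative rate of 1 becomes two averaging 0.6, so doubling the cofactor adds only about 20% activity.

Could the added FAD be bound unproductively? If the original sites were unchanged, roughly 80% of the new flavin would have to be inactive. Although 5 mM FAD encourages weak surface binding, that should wash away during gel filtration. Reproducibly stopping at one per subunit strongly favours filling the vacant pockets, whose specific contacts make backwards binding unlikely.

Following the protein through handling, an hour at 37°C and an assay at 50°C are mild for a Thermus enzyme, so losing 40% to heat damage is implausible. The more relevant moment is dilution into the warm assay, after you have counted its flavin. A weakly held second FAD could leave then. Retention through gel filtration argues against this, although it does not exclude faster release when warm or reduced.

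The best explanation is coupling between subunits, approaching half-of-the-sites reactivity, in which filling the second site slows its partner or the two take turns. Next, compare NADH:menadione activity per flavin and measure anaerobic flavin reduction by NADH. Similar menadione rates and essentially complete, rapid reduction would show that the added flavin is competent and place the limitation in the folate half-reaction. Also repeat the folate assay with a few micromolar free FAD and a mock-incubated half-loaded control. If the loaded enzyme stays slow, pursue single-turnover folate kinetics to distinguish one fast site from two slower ones.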